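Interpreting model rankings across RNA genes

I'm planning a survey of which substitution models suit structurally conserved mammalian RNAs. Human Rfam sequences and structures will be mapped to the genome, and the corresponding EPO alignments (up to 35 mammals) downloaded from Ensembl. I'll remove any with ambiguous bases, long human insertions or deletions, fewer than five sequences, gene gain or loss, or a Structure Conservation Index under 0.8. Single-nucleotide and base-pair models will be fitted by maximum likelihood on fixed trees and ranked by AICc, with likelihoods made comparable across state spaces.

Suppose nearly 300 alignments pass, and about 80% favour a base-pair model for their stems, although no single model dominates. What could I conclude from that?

The alignment step deserves a look because EPO ignores RNA structure and can misplace bases near gaps. To explain your result, though, it would have to create apparent pairing across some 240 alignments. Conserved mammalian sequences generally align well, your filters remove the worst cases, and remaining errors should mostly disrupt pairs, weakening base-pair models.

Your filters also do more than clean the data. The Structure Conservation Index cutoff selects for maintained pairing and admits nearly invariant genes. With few substitutions, a base-pair model can win largely by capturing complementary pair frequencies, while similar models trade places on small AICc differences. That limits the scope and mechanistic reading, but the better fit is real, given your comparable likelihoods.

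You could conclude that modelling stems as pairs describes most of these structurally conserved mammalian RNAs better than treating their sites independently, and that no one candidate is best throughout, so selecting a model per gene is sensible. Report Akaike weights to show which choices are decisive. The 80% applies to your filtered set and does not by itself demonstrate frequent compensatory substitutions or good absolute fit. Nor need the other 20% lack structure, since they may hold too little information to justify extra parameters.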